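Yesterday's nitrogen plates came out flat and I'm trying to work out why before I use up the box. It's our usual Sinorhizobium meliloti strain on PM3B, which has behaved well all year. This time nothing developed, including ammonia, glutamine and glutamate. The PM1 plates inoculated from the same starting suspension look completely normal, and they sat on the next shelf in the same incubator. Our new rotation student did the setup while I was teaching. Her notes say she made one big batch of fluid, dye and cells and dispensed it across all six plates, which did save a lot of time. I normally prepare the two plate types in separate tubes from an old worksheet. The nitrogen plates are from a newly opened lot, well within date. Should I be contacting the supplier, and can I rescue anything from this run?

My best bet is that the nitrogen plates had no carbon source, so hold off on contacting the supplier. PM1 supplies carbon in its wells, but PM3B needs it added to the fluid, which is probably why your worksheet uses two tubes. Normal PM1 plates clear the cells and dye, and clear A1 wells there would support a carbon-free batch.

Compare her notes with the worksheet. The usual PM3B addition is 20 mM sodium succinate with 2 µM ferric citrate (final concentrations), but follow your own recipe, including any vitamins.

- Keep the PM1 data, provided A1 is normal and no worksheet additives were missed.
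- Try rescuing the PM3B plates today by adding 5 µL of sterile 20× carbon supplement per 100 µL well and incubating for another 24 to 48 hours. Color in ammonia and glutamine would confirm the cause. Treat the results as qualitative, since the cells have starved, and a negative could just mean they lost viability.
- Run one new-lot plate with fresh cells and the correct mix before repeating the set, alongside an old-lot plate if you have one. Contact Biolog if that also stays flat while the cells reduce dye in the same mix with ammonium added.

Your student can still save time by making one master mix, then splitting it before adding carbon to the PM3B portion.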